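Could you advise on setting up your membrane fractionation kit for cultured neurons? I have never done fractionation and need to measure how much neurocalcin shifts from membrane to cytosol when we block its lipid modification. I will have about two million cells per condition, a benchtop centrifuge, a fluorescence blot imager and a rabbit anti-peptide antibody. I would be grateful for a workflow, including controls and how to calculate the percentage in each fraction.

I don't know which kit you have, so check its volumes, but I would use sequential detergent extraction, which suits your cell number and centrifuge.

Settle two things first. Neurocalcin needs calcium as well as myristate to bind membranes, so buffers containing EDTA or EGTA will release it. Also check the antibody's peptide. An antibody against an unmodified N-terminal peptide can nearly miss the myristoylated form, even after SDS and even if the peptide omits Gly2. That would undercount the membrane pool and distort the shift. Not every serum will do this, but if yours is N-terminal or unspecified, use an internal or C-terminal one, or check that both give the same treated-to-vehicle ratio in whole lysates.

Pilot this on spare wells:

- Treat with vehicle or an NMT inhibitor, such as 0.1 to 1 micromolar IMP-1088, for 24 to 72 hours, checking viability. Only newly made protein is affected.
- Rinse the attached neurons in HEPES-buffered saline. Add 200 microliters of cold 20 mM HEPES pH 7.4, 150 mM KCl, 2 mM magnesium chloride and 0.1 mM calcium chloride, with 0.02% digitonin and EDTA-free protease inhibitors, including a calpain inhibitor.
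- Rock on ice for ten minutes, collect, and clear at 2,000 g for five minutes. This is cytosol.
- Extract the cells for 30 minutes in 200 microliters of buffer with 1% Triton X-100. Scrape and spin at 16,000 g for 15 minutes in the cold. This supernatant is the membrane fraction. Dissolve the pellet in SDS buffer.
- Run equal proportions of each fraction, rather than equal protein, on a 15% gel. Use low-fluorescence PVDF and quantify the unsaturated band near 22 kDa.

Include whole lysate from a sister well, GAPDH for cytosol, and Na/K-ATPase for membranes. Replacing calcium with 2 mM EGTA gives a positive control for release. If GAPDH stays with the membranes, increase the digitonin.

After background subtraction, percent membrane is 100 times membrane divided by the sum of membrane and cytosol, and the remainder is cytosolic. Include the pellet in the total and report it separately if substantial. Aim for 80 to 120% recovery against whole lysate, and report the shift in percentage points across at least three independent cultures.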